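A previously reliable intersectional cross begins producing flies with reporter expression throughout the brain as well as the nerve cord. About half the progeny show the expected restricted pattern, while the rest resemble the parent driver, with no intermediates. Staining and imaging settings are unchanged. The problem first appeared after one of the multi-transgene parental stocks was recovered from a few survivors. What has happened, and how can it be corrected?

Most likely, the Gal80 transgene that suppresses brain expression is now segregating in the recovered stock. A survivor probably carried a balancer or stray chromosome lacking it. Heterozygous parents pass Gal80 to half their offspring, and the rest show the full driver pattern. In a Gal80 flip-out design, losing FLP or LexA would instead abolish expression.

Check the stock's markers and whether the broad pattern follows a balancer, then confirm by Gal80 PCR on both progeny classes.

The quickest fix is a backup or replacement stock. Otherwise, cross about ten males individually to balancer females, test each line for every transgene and the restricted pattern, and rebuild from a verified one. Keep two copies, and recheck any behavioural data collected since the bottleneck, because those groups probably contained mixed genotypes.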